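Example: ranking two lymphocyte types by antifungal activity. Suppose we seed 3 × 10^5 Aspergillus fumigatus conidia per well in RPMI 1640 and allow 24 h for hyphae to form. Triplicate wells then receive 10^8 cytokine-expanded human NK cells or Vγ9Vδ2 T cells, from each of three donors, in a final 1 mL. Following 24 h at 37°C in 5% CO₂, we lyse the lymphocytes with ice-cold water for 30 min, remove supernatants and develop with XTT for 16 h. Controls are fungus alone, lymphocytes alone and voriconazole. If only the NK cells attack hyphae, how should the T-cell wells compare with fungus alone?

XTT reports the metabolic activity of the fungus left in a well, so anything that restricts growth can lower the signal. Could this many lymphocytes do that just by being there? They are normally cultured at about 1 to 2 × 10^6 per mL, and we have 50 to 100 times that density.

One millilitre of RPMI holds about 11 µmol of glucose, before the fungus takes its share. At a rough 0.1 pmol per activated cell per hour, 10^8 cells would use 10 µmol an hour. Even at a fifth of that rate, the glucose would be gone early in the 24 h incubation, with lactic acid accumulating. The cells would also settle in a thick layer over the hyphae and consume their oxygen. Aspergillus tolerates acidity well, but shortages of oxygen and nutrients will slow it. Both lymphocyte types impose these conditions, whether or not they attack.

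Lysis and fresh reagent let surviving hyphae recover, but do not restore the lost growth. The controls miss this effect: lymphocytes alone measure background, voriconazole shows that inhibition is detectable, and fungus alone faces no competition. Nor can we assume that it cancels between NK and T cells, since their metabolic rates may differ.

To rank them, titrate from roughly 10^5 to 2 × 10^6 cells per well against younger hyphae, include equal numbers of a metabolically active cell without antifungal activity, and check glucose and pH. Shorten XTT development to its linear range, since 16 h could saturate the signal and hide differences.

As designed, the T-cell wells should read below fungus alone, probably substantially unless the assay saturates. They would look antifungal even though the T cells never attacked.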